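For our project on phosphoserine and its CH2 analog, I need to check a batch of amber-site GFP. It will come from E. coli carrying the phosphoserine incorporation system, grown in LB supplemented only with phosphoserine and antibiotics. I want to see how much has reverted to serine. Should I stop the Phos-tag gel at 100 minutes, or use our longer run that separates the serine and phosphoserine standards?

A run time suited to one set of species can spoil the measurement of another, so start from what will be in the lane. The CH2 analog can shift a protein far above both other forms and give a diffuse band on prolonged runs, making incorporation look low.

That requires analog in the protein, and these cultures receive none. Your comparison is between phosphoserine and serine, which could still be travelling together at 100 minutes.

Use the longer run as usual. Load both standards beside the batch, continue until they are clearly apart, and compare the intensities of the two matching bands in your sample.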